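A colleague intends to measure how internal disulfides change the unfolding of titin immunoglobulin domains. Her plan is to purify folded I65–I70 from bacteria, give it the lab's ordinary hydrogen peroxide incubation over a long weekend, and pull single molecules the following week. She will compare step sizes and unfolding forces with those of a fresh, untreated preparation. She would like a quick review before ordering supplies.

Add 1 mM CuCl₂ to 0.3% hydrogen peroxide, and replace the weekend incubation with one night at room temperature. Under those conditions most I65–I70 domains acquire a disulfide. With peroxide as the sole reagent, few of the buried cysteines pair up even after three days. Her present plan would compare two largely reduced samples and could wrongly suggest that disulfides hardly matter.

The remaining changes are smaller. She should take the normal precaution of excluding reductants and chelators from the reaction. If she attaches through terminal cysteines to gold, 20 mM TCEP for 30–60 minutes on ice will free them, possibly at the cost of some internal bonds. Size exclusion should follow, along with intact mass and aggregation checks for oxidative damage.

When scoring shortened steps, she should hold about 170 pN until reduced domains have also unfolded, and discard delayed rearrangement events. Some full-length steps will remain.

The fresh, untreated control is sound. She should order the copper chloride and go ahead with the revised incubation.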